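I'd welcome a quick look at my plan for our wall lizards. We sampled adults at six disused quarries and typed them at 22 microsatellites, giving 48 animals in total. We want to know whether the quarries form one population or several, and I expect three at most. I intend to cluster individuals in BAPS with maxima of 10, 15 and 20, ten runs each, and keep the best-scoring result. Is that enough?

Yes, go ahead as planned. A maximum comfortably above the expected number becomes unreliable when there are around a thousand individuals or more and some populations are small and weakly separated. The maximum then forces a coarse starting partition in which those groups can stay buried, and it takes a site-level comparison score and maxima in the hundreds to deal with that.

You have 48 lizards. A maximum of 20 already allows starting groups of two or three animals, smaller than an average quarry sample, so your start is fine enough.

Run your thirty searches and retain the partition with the highest log marginal likelihood. Confirm that the leading runs agree and that the number of clusters lies below the maximum. Then compare the assignments with the quarry map, and check that no cluster is merely a set of siblings. Report your settings and best score. As with any modest sample, very slight differences may go undetected, and resolving those would take more animals or markers.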